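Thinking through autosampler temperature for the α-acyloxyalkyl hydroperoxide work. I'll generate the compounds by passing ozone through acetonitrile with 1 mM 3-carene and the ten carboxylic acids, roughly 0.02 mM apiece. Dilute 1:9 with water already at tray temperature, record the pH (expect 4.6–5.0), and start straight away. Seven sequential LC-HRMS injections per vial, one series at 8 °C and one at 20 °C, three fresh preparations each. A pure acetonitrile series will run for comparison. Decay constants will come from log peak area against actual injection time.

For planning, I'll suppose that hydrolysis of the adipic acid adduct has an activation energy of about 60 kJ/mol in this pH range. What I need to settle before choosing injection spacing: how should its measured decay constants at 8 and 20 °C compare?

The adipic acid adduct should decay about 2.9 times faster at 20 °C than at 8 °C, so its constant in the cold tray should be roughly 35% of the warm value.

The Arrhenius relation gives ln(k20/k8) = (60,000/8.314) × (1/281.15 − 1/293.15), which is about 1.05, corresponding to a ratio of 2.86. Diluting with water already at tray temperature means the first points should be little affected by thermal equilibration.

Could the other peroxides and leftover acids alter that ratio? They would have to open a pathway that competes with hydrolysis and has a different temperature dependence. After tenfold dilution, each acid is at most about 2 µM and total peroxides are roughly 0.1 mM or less, against about 50 M water. Reactions between such dilute solutes are unlikely to compete, and buffer catalysis by micromolar carboxylic acids should be negligible. The acids' main influence is on pH, which is recorded and should be similar in the two series because they share a recipe. The mixture therefore gives no good reason to revise the prediction, and log peak area should fall approximately linearly with time.

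For spacing, the half-life at 8 °C will be about 2.9 times that at 20 °C. The activation energy fixes only the ratio, so the first warm series must supply the absolute timescale. Seven injections give six intervals, and spacing them at about a third to a half of a half-life covers two to three half-lives. If the warm half-life were one hour, for example, 20-minute intervals at 20 °C and roughly 60-minute intervals at 8 °C would follow the same extent of decay.

I will plan on intervals about three times longer for the cold series and fit against the actual injection times.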